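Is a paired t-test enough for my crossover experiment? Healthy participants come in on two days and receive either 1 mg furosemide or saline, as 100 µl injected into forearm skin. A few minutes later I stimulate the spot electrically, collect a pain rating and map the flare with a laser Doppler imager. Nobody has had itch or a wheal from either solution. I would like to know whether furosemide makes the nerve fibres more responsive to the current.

Pairing is appropriate, but your two visits cannot separate a stronger response to current from flare caused by the injection. Vessels can dilate considerably in skin that neither itches nor swells. As a rough guide, your saline will produce 3 cm² of flare and your furosemide will double that, with the stimulator switched off. This is not seen uniformly across labs, so test it with your setup.

1. Add an unstimulated injection site at each visit, using the matching spot on the other arm. Give it the same solution and volume, and attach the electrode without passing current. This is the change that matters most.
2. Image about 25 cm² at each site before injecting, then each minute for ten minutes. Keep the stimulation time fixed across visits.
3. Take the mean of each site's pre-injection pixels and add two standard deviations. Count the adjoining pixels around the injection that exceed this value, and multiply by the area of one pixel.
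4. At the unstimulated sites, subtract the saline day from the furosemide day for each person and time. That is the solution's own excess flare. If possible, include 0.1 mg too, where you would expect a smaller excess.
5. Do the same subtraction for the stimulated sites, then take away the result of step 4.
6. Test that final value against zero at a time chosen in advance, using its spread in a pilot to set your sample size.

If stimulated and unstimulated sites show about the same excess, you have not demonstrated greater responsiveness. Be careful with a nonzero value too, as two flares sharing the same skin need not sum neatly.

Keep pain, itch and wheal as separate outcomes. Saline alone can roughly halve electrically evoked pain a minute after injection, with recovery by around 25 minutes, so always compare injected sites at equal delays. Finally, saline does not match furosemide's alkalinity. A pH-matched vehicle and a locally anaesthetised site would help before you attribute anything to the drug acting on nerves.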